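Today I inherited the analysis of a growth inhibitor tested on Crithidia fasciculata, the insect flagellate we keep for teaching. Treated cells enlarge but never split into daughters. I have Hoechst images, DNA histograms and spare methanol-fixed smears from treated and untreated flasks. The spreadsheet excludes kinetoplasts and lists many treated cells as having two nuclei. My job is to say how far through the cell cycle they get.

Those "two nuclei" were scored from DNA alone, in an organism whose nuclear envelope stays intact during mitosis. They could be segregated chromosome sets in one undivided nucleus.

I will rename the column "Hoechst foci", count nuclear bodies separately on Giemsa-stained smears, and compare treated with untreated within each stain using identical categories. Frequent paired foci with mostly single Giemsa nuclei would suggest unfinished nuclear division. I am borrowing this comparison from limited malaria evidence, and Giemsa can merge close nuclei, so I will report both counts and image the envelope before deciding.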